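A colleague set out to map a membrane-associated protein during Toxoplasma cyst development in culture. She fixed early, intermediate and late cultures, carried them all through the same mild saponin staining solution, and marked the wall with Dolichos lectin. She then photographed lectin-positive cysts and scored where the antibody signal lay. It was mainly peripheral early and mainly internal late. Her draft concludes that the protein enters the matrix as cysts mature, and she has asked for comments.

The conclusion is premature, because the same solution acts differently on cysts of different ages. Even mild saponin, when present at every step, can take a protein such as GRA5 off the mature cyst's periphery. The internal signal might be displaced protein or protein that has merely become accessible.

The essential addition is a series permeabilized once after fixation, with 0.01% saponin for 10 minutes, and then washed, blocked and labeled without detergent. Because this leaves walls invisible to the lectin on days 1 to 3, she should choose cysts by transmitted light and confirm them with a bradyzoite marker. Each age also needs companion coverslips kept in 0.01% saponin and in 0.2% Triton X-100. The former reveals walls from day 2, and the latter reveals day-1 walls and controls for extraction.

She should then compare the proportion of cysts with peripheral labeling across treatments. Not every protein is vulnerable, so her interpretation may hold. If late cysts stay outlined after the short treatment, however, her staining probably caused the shift.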